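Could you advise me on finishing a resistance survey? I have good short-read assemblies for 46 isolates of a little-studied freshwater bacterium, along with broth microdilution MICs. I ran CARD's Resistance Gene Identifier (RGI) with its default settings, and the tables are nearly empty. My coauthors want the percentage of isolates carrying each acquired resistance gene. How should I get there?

Hold off on entering zeros. RGI's bitscore cutoffs can be so tight that a complete, nearly identical gene is classed as Loose, which default output hides. Rerun `rgi main` with `--include_loose`. In every category, keep homolog hits with at least 80% identity, 80–120% of reference length and an alignment covering most of the reference. These thresholds are unvalidated, so try them on a known carrier if possible. Run ResFinder on all 46, keeping imperfect matches. Count intact genes that both tools support, settle conflicts by direct alignment, and compare the calls with your MICs.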